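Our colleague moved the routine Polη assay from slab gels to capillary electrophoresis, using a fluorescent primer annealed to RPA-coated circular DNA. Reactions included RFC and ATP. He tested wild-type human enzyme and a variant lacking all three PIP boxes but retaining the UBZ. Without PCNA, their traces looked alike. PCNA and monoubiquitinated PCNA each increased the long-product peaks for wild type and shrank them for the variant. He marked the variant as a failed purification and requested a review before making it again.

The preparation should be kept, because this is the expected behaviour of the variant. Changing the detector does not change the reaction. RFC still loads the clamp, which apparently hinders access to the primer end when the enzyme has no PIP boxes. Ubiquitin offers no rescue, since stimulation through the UBZ requires at least one box. Another correct purification would fail his criterion too.

He should reanalyse traces whose peaks are within the detector's linear range. For each injection, sum the peak areas beyond a fixed product length and divide by the total area, including unextended primer. Then divide each clamp reaction's fraction by that of the same enzyme without PCNA.

Acceptance requires basal activity comparable to a reference, wild-type ratios above one, and both variant ratios below one. Flat ratios would call for loading and saturation checks, and stimulation for an identity and contamination check.

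Support for this pattern is limited to qualitative gels, so he should establish capillary limits with replicate verified preparations. Leaving out RFC would test the loading explanation.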